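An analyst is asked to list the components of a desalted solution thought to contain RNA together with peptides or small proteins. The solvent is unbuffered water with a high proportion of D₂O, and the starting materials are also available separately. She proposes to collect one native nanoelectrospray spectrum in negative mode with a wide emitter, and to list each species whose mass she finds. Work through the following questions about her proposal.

**1. Heavy water is being paired with negative mode. What does that do to her list?**

It can remove major components from it. Under her conditions, RNA remains detectable while many peptides and proteins are suppressed. With 10–15 µm openings, a small basic protein keeps only about a tenth of its signal-to-noise at 25% D₂O and disappears at 90%, although it gives clear negative ions from H₂O. Correcting the expected masses for deuterium will not bring those peaks back. Her most important change is to search for peptides and proteins in ordinary water or in positive mode.

**2. How should she proceed if the work requires negative ions from D₂O?**

She should begin with two aliquots, one in H₂O and one at the working D₂O fraction, alike in buffer, concentration, emitter size and settings. Some loss comes from the broader isotope envelope, which can cost a small protein around half its signal-to-noise at 25% D₂O. A loss well beyond the effect of broadening reveals solvent bias.

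To obtain protein signals, she should use emitters of about 1 µm. Ammonium acetate also lowers sodium adduction. In-source activation partly restores detection, with 100 V being an instrument-dependent value that works at 50% D₂O, but it can pull noncovalent complexes apart.

If she instead wants to uncover RNA masked by peptide peaks, she should use about 90% D₂O in negative mode. Wide emitters without ammonium salt are suitable, and the result will show the RNA without reflecting the solution's composition.

**3. Are the measures for recovering protein peaks certain to work?**

They can be relied on for an isolated protein, where fine emitters give resolved peaks even near 90% D₂O, with some additional adducts. For peptides, mixtures and complexes, the benefit has not been established. In her mixed solution they are worth trying, with the matched H₂O aliquot as the check. She should take the RNA entry from her proposed spectrum and base the peptide and protein entries on an H₂O or positive-mode run.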